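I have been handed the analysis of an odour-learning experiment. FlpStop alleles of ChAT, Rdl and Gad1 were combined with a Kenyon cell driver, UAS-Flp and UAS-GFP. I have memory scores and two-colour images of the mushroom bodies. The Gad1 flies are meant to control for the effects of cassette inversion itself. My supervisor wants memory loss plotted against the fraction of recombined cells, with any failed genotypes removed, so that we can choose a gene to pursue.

Normally I would put the red fraction on the horizontal axis and drop genotypes near zero, but that assumes every locus reports inversion equally well. Kenyon cells are cholinergic and express the receptor Rdl, so those two alleles should label. Gad1 should be off, and its reporter may be off with it. I could throw away our control, or plot it as unrecombined when it has actually flipped.

I will confirm those expectations against transcript data, then calculate double-positive over GFP-positive cells per brain and label the axis as a lower bound.

I will also order nSyb-GAL4 now and cross it, with UAS-Flp, to the Gad1 allele. Patterned red neurons there, plus red Kenyon cells with ChAT, would clear both the allele and our driver. A zero would then be a valid labelling result.

That still would not give me its position on an inversion axis. Silencing is a hypothesis, and the cassette might really fail to flip in these cells. I need orientation-specific PCR on sorted GFP cells before using Gad1 as an inversion control.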